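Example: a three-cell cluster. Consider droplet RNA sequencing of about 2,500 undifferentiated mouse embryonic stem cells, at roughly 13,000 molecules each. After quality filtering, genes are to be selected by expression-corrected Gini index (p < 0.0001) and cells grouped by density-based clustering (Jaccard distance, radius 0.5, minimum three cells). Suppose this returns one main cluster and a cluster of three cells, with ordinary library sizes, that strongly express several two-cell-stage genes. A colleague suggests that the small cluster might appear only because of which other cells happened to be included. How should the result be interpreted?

It helps to separate what was measured from how it was grouped. The counts reflect transcripts captured in each droplet, and those three barcodes would contain two-cell-stage transcripts whichever other cells you sequenced. If no such state existed, you would expect stray counts scattered across unrelated cells, with no reason for several genes from one known programme to be strongly expressed in the same three.

Your colleague is right that Gini selection and density clustering depend on the sample. With a minimum of three cells, losing just one would erase the cluster, and a different background could alter the gene list. However, that mainly makes it easy to miss a real population. To invent this one, the procedure would need chance expression to coincide across several genes in the same cells, and those genes would also have to belong to a recognised programme. That is very unlikely, provided that the signal isn't merely one set of reads assigned to near-identical paralogues, such as the Zscan4 family.

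Droplet artefacts fit poorly too. Ambient RNA would spread a weak signal across many barcodes. Doublets would tend to have larger libraries, and combining two ordinary stem cells would not create transcripts that both lack. The normal library sizes also argue against sparse, poor-quality profiles clustering by accident. Meanwhile, mouse embryonic stem cell cultures are well known to contain a rare, transient two-cell-like state, typically at around a percent or less, so finding a few strongly expressing cells is plausible.

I would interpret the cluster as a real, rare group of two-cell-like cells. Three in 2,500, about 0.1%, is only a rough frequency and may omit cells entering or leaving the state, and expression alone does not establish totipotency. Showing the raw marker counts for these three against all other cells would answer your colleague without relying on the clustering.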